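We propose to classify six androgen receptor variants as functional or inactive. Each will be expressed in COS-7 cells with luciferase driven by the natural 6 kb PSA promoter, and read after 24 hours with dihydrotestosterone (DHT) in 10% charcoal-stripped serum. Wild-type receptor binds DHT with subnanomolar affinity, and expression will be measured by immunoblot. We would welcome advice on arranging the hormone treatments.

Your only guide to stimulus strength comes from a different measurement. Ranges borrowed in this way can stop short of a system's threshold, so that reduced sensitivity is recorded as none. Touch testing has this difficulty: filaments strong enough to make a rat withdraw its paw often draw no flinch from its chin while it feeds.

If you centred the doses on binding affinity, even wild type might barely activate your reporter, and a mildly impaired variant would be classed as inactive.

The promoter strongly shapes the dose response. PSA can stay below twofold induction at 1 nM DHT, then climb to around twentyfold at 10 nM, whereas two hormone response elements with a TATA box respond well at 1 nM. Reports are mixed, so please pilot both reporters with wild type, using vehicle and 0.1, 1, 2, 3, 5, 10, 30 and 100 nM. Then compare variants in vehicle and at each responsive dose, normalized to receptor protein, relying on the tandem-element reporter for low hormone levels.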